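A microbiologist naturally assumes that a flask given no iron carrier contains none. Yet casamino acids, a common nutrient supplement, can ferry iron into some bacteria through a compound still unidentified. The controls thrive, and a useful carrier seems worthless.

A microscopist likewise assumes that an undrugged brain slice is unstimulated. But slicing probably spills a native peptide, sending its receptors inside the cells and leaving fewer for a drug to move. Neither baseline is really untreated.

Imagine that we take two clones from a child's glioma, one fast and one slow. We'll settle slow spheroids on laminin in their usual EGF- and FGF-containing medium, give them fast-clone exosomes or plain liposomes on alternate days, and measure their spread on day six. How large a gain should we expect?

Ask what the controls are getting anyway, because we can only measure what we add beyond that. Growth factors come with the medium, like the hidden iron carrier. Exosomes come from the slow cells themselves, like the peptide. We may see little or no gain, possibly through saturation, even from exosomes capable of supporting migration.

To avoid that false negative, turn down the recipients' secretion from the outset and attempt a rescue. We target release here, using GW4869 at a dose, often 10–20 µM, verified to reduce vesicles and spare viability. Keep the original pair with matched DMSO, and add an inhibited pair, using 10 µg/mL exosomal protein. Look for slower spreading with the inhibitor, and partial recovery when donor exosomes accompany it.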